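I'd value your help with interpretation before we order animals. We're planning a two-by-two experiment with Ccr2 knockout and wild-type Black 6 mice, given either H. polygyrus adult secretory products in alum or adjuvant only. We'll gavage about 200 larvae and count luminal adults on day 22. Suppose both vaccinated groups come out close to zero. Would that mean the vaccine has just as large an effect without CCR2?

It would mean that vaccinated mice can clear the lumen without CCR2, which is the outcome I'd expect. Claiming an equally large effect requires the burden in unvaccinated knockouts, and that challenge kills them, or forces culling, with intestinal haemorrhage at days 7–9. Wild-type controls cannot stand in for them, and any stray survivors may be atypical.

Here is what I would do. Before the full order, challenge a handful of knockouts on each treatment, housed with wild-type littermates. Track them for a fortnight with humane endpoints and extra checks over days 6–10. If adjuvant-only knockouts alone fall ill, declare the comparison between vaccinated genotypes as primary, and use unvaccinated wild types to validate the inoculum. At necropsy, look in the bowel wall as well, because an empty lumen can coexist with living worms in the tissue.

Pilot afresh if you follow up with clodronate, since vaccinated animals can also die after that treatment. Show survival and counts together, and word your conclusion as luminal clearance being preserved in vaccinated CCR2 knockouts.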